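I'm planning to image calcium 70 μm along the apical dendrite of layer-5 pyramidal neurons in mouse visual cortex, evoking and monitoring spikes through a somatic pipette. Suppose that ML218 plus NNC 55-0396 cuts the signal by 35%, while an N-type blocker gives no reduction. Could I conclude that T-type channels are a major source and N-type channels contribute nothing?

**Best answer**

Both claims equate a drug's net effect with its target's contribution. But when a drug also shifts another source, that shift is folded into the number. In oxygenated lakes, the methanogen inhibitor BES can stimulate methane production by another route, possibly photosynthetic bacteria, so an unchanged rate could conceal real inhibition.

Your other sources are the unblocked channels, which follow the dendritic spike. The T-type pair can lower that spike, so 35% probably overstates T-type influx. N-type block can widen it by removing BK potassium channel activation, hiding the loss or even raising calcium. Your ranking could be backwards.

Neither conclusion follows until you know whether the blockers reshape the local spike, and your somatic pipette can't tell you. Experience differs between labs, so image voltage at 70 μm, at 20 kHz, in 8–10 cells per treatment. Also repeat N-type block after 1 μM iberiotoxin, using iberiotoxin alone as the baseline. Until then, report drug-sensitive fractions, note that spike changes may contribute, and don't rank the subtypes.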